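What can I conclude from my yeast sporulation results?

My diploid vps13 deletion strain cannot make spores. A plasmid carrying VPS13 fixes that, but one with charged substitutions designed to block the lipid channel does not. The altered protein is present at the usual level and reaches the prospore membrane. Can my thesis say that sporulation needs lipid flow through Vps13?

Not yet. Your substitutions might also weaken tethering, since reaching one membrane does not demonstrate holding two. Limited in vitro evidence raises this concern for the related ATG2A, and it may or may not extend to Vps13. Compare purified mutant and wild type for fluorescent liposome capture on membrane-coated beads, at several subsaturating concentrations and without protein. Your claim is supported if capture is normal while transfer fails under matching conditions. Until then, say that the residues are needed beyond targeting, leaving both transfer and tethering as possible reasons.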